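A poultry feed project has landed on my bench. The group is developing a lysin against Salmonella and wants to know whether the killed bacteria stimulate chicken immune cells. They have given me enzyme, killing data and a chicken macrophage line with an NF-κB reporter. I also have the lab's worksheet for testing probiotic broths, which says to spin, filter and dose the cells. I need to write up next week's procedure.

That worksheet could give me a false negative. Lysin may bundle the stimulatory debris into aggregates, and 0.22 µm filtration can erase the response. I don't know whether this holds for Salmonella, so I'll filter one matched aliquot to find out.

My main samples will be unfiltered supernatant and unspun lysate. To exclude survivors, I'll quench residual enzyme and plate 100 µL of each fraction overnight at 37°C, raising the dose and starting again if anything grows. If the filtrate stimulates the macrophages less, I'll report the unfiltered result.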